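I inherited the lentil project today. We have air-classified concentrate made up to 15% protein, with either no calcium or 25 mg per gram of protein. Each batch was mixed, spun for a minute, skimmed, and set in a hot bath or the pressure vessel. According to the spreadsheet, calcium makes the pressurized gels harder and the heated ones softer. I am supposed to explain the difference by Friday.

My first instinct is to write that calcium weakens the heated network. But calcium could have gelled the paste enough to keep air through that spin. Heat would enlarge the bubbles and pressure would shrink them, penalizing the heated samples.

I need small-strain storage moduli, which are less sensitive to holes, and photographs of sliced gels from all four treatments. If the softer gels keep their modulus and have bigger cavities, I'll suspect defects, though that won't exclude coarse aggregation. If modulus drops too and the slices look solid, my instinct becomes plausible.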